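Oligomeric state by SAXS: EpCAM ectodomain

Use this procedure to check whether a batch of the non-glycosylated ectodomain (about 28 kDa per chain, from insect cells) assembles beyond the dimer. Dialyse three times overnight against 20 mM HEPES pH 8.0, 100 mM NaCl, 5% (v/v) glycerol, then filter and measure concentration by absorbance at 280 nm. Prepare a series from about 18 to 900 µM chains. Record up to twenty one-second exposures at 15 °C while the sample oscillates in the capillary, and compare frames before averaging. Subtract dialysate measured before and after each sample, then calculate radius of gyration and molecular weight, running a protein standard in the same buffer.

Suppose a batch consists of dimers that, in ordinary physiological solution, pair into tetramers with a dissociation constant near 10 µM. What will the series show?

Forward scattering divided by mass concentration gives the weight-average molecular weight, so a mixture reads between the dimer (56 kDa) and tetramer (112 kDa).

Glycerol at 5% lowers scattering intensity by roughly a tenth, but dialysate subtraction removes its background and the standard shares the contrast loss. It could also shift the association modestly. Hiding tetramers across this series would require binding to weaken several hundredfold, which is implausible for so little of a mild cosolvent.

The series will therefore show concentration-dependent assembly beyond the dimer. At 18 µM chains (9 µM dimer equivalents), a 10 µM dissociation constant puts about half the mass in tetramers, giving roughly 83 kDa. At 900 µM, about 90% is tetrameric, giving roughly 106 kDa. The radius of gyration should rise and level off too, although interparticle repulsion may depress both readings somewhat at the top concentration, about 25 mg/ml. Even the most dilute sample will read well above the dimer mass. Record the batch as forming tetramers reversibly.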